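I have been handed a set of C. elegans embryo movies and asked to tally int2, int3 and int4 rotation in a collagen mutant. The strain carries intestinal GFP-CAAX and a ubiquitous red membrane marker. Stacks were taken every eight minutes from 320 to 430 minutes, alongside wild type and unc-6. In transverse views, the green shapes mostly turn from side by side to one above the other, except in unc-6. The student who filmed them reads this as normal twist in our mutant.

These images arise because the CAAX motif anchors GFP in membranes, so each green shape is the outline of a cell. When I watch the pair turn, I am watching the cells themselves move.

I would doubt the student's reading if the green objects were nuclei. Those can settle dorsally and ventrally inside cells that remain left and right, hiding most of a severe defect. With GFP-CAAX that ambiguity is absent, and I can tally the movies as they stand.

I will take the midlines from the ventral neurons and dorsal hypodermis in the red channel. A ring counts as rotated when both boundaries have travelled the same way, leaving one cell dorsal and one ventral. The movies begin before rotation, so I can also note whether the right cell goes dorsally, as it normally does.

Then I will compare each ring with stage-matched wild type, allowing for some incomplete controls. If the proportions and directions agree, I will report normal twist. No new strain or imaging is needed.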